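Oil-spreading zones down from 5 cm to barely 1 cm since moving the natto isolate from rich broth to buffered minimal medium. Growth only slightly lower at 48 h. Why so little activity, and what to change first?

Most likely the isolate is making less surfactin, or making it later, without the amino acids and trace metals that rich broth supplied. Both can limit production well before they limit growth. I'd first add 5 g/L sodium glutamate and sample through to 96 hours.

These are the causes I'd work through, in order:

1. The nitrogen source may be unsuitable, especially if it is ammonium alone. If glutamate doesn't help, add 1 g/L yeast extract, which also supplies the biotin natto strains generally need. Glutamate can make them slimy with polyglutamate, so favour yeast extract if the broth thickens.
2. Manganese or iron may be short. Try about 20 µM each of manganese sulfate and freshly dissolved iron sulfate.
3. The buffer may be overwhelmed. Below about pH 6, surfactin starts precipitating and is lost with the cells. Adjust some whole culture to pH 8, spin it and retest. If the zone returns, use 100 mM MOPS at pH 7.
4. If your buffer is MES, it may be suppressing surfactin production. Your isolate may not be sensitive, so compare it with MOPS alone at the same starting pH.

Check the pH today, then run duplicate flasks with glutamate, metals, both and neither, using rich broth as the positive control. Test the uninoculated media too, and compare serial dilutions, since zone diameter isn't proportional to concentration. If nothing restores activity, switch to Landy medium with 1 g/L yeast extract and 100 mM MOPS.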